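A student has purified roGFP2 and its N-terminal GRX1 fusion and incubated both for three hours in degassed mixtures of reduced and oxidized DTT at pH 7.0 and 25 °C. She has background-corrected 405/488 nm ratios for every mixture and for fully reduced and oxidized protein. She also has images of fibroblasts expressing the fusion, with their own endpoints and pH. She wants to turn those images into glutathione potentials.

Each channel sums light from oxidized and reduced molecules. If a fraction x is oxidized, the ratio is R = [xkRox + (1 − x)Rred]/[xk + (1 − x)], where Rox and Rred are the endpoints and k is oxidized over reduced brightness at 488 nm. Rearranging gives x = (R − Rred)/[k(Rox − R) + (R − Rred)].

At equilibrium, sensor and buffer share one potential. For two-electron couples, this means −323 + 12.85 ln([oxidized DTT]/[reduced DTT]) = E°′ + 12.85 ln[x/(1 − x)], in mV.

The constant E°′ reflects disulfide stability in that particular protein. Catalysis cannot alter it, but an attached domain can. She must therefore fit each protein separately, expecting about −280 mV for free roGFP2 and about −290 mV for the fusion. Support for this shift is limited, so she should repeat her titration and keep any reproducible gap.

For cells, she finds x with cellular endpoints and k, inserts the fusion's E°′ on the right-hand side, and subtracts 59.16 × (pH − 7). Borrowing the free protein's midpoint would make every potential roughly 10 mV too oxidizing.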